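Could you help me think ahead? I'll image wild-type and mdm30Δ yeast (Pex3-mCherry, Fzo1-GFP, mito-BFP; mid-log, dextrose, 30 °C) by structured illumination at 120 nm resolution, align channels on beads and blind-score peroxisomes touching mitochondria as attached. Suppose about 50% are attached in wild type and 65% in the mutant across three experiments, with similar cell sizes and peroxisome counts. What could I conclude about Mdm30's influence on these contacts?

At 120 nm resolution, organelles joined across a gap of a few tens of nanometres look much like organelles that merely lie close together. A yeast cell is small, its vacuole takes up space, and both organelles move along actin, so some of your attached peroxisomes will be untethered neighbours. The 50% is therefore a measure of apposition, and probably overstates true tethering.

Could that background create the difference between strains? It would have to be considerably higher in the mutant. As a rough illustration, if 30% of peroxisomes were truly tethered in both strains, chance scoring among the rest would need to rise from about 29% to 50% to give your numbers. Similar cell sizes and identical growth conditions offer little reason for that much extra crowding, and Mdm30's established role is in Fzo1 turnover, which gives no particular reason to expect peroxisomes to be repositioned along actin. The mutant's mitochondria do tend to be more aggregated, but gathering them into clumps generally leaves less cytoplasm within reach of a mitochondrial surface. That would tend to reduce chance encounters and work against the increase you see.

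Bead alignment deals with channel offsets, blinding limits scoring bias, and similar peroxisome counts mean that the percentages have comparable denominators. Calculate the attached fraction for each experiment and compare strains using those three pairs of values, since peroxisomes within a culture are not independent replicates.

If the increase is consistent across experiments, you can conclude that Mdm30 normally limits peroxisome–mitochondria contacts during growth on dextrose. Its loss raises the attached fraction by about 15 percentage points, or 30% in relative terms. That fits the idea that stabilised Fzo1 promotes tethering, although assigning the effect to Fzo1 would be a separate experiment.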